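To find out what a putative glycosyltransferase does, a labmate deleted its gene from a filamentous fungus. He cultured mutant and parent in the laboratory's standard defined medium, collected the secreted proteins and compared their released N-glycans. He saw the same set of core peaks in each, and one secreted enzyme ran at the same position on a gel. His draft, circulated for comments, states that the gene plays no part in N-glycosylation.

The draft needs evidence that the parent was using this enzyme at all. Growth medium can erase the whole contrast: wild-type *Aspergillus fumigatus* looks like an och1 mutant in minimal medium, although it builds additional, Och1-dependent glycans in Sabouraud broth. The gel adds little, because its sample came from the same cultures.

The most useful next step is to repeat the profiling in defined and complex media together. For Sabouraud, use 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, at pH 5.6. Support for that choice is narrow, so he should try other broths too. Foreign glycans are manageable if all strains share a batch and he processes some of it uninoculated. Contaminants will then turn up in the blank and mutant as well.

He should also restore the gene under a constitutive promoter such as *gpdA*. True products will be shared by this strain and the parent, and missing from mutant and blank. Peaks unique to the restored strain suggest a working enzyme that his conditions leave uninduced. If nothing differs anywhere, he must check expression and consider redundant enzymes before keeping his claim.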